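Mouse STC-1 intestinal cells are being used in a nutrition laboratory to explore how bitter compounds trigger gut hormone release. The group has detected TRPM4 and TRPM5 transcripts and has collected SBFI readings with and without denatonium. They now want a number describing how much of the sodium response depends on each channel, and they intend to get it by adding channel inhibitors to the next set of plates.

Start with what a well reports. Its ratio R, the fluorescence excited at 340 nm divided by that at 380 nm, reflects resting sodium, evoked sodium entry and any optical interference. A drop with an inhibitor measures a channel's contribution only if the drug changes nothing else.

That assumption fails in human HGT-1 gastric cells. There, 500 μM TPPO raises R about as far as 3 mM caffeine, and both together give around twice the rise, yet depleting TRPM5 removes most of the caffeine response. Nicotine lowers the resting term, and 9-phenanthrol alters the optical term by overlapping SBFI's spectrum. The TPPO evidence is limited to one line at one high dose, so STC-1 cells need their own check. A primary test that avoids these drugs follows.

1. Reduce each channel separately by knockdown. Include mock and non-targeting groups to account for transfection, and verify by qPCR. Roughly halving the transcript can be enough.
2. Since knockdown could move the baseline, give every group both vehicle and denatonium.
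3. Since responses may be only a few percent, use six wells per condition and at least four independent experiments. Record 500 nm emission every five minutes and compare at 30 minutes.
4. Normalize to each group's baseline with response = R(denatonium)/R(vehicle) − 1.
5. The surviving fraction is response(knockdown)/response(control), so inhibition is one minus that quotient. A reproducible loss supports involvement.
6. Establish specificity with sodium-free buffer and a stimulus acting through another pathway. Neither should give the rise. Confirm by elemental mass spectrometry if possible, because fluorescence percentages are not concentration changes.
7. For any inhibitor, run vehicle, agonist, inhibitor and both, comparing both minus inhibitor with agonist minus vehicle. Titrate for a dose with no baseline effect, and rely on knockdown if none exists. An effect persisting after knockdown suggests another target.
8. Measure hormone release separately, since it need not fall in proportion to sodium entry.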